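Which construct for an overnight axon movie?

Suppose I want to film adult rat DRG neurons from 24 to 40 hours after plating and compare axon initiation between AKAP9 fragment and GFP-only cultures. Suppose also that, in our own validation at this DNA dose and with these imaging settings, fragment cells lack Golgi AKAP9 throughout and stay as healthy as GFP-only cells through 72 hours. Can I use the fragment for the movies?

Yes. The usual worry is that this fragment reduces long-term viability in adult rat DRG cultures, making dying neurons look unable to initiate. Where survival is unchecked or poor, you would start long recordings with CRISPR knockout. Your validation, however, covers both things that matter: AKAP9 leaves the Golgi, and the cells remain healthy more than a day past your final frame. Changing tools is unnecessary. Keep the same dose and settings, match DNA in the GFP-only group, score living, initially axonless neurons blind and note any deaths separately. Go ahead with the fragment.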